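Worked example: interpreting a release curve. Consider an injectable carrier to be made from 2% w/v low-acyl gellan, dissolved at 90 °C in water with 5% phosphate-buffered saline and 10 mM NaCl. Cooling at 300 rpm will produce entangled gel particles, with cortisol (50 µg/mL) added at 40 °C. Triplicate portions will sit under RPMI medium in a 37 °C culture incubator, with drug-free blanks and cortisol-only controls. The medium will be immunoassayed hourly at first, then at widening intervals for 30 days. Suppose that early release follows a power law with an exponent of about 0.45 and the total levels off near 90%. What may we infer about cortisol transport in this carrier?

If your reading of this curve turned out wrong despite clean controls, I would look first at the gel itself, since neither blanks nor cortisol-only samples reveal swelling or dispersal. To mislead you, though, it would have to change substantially while most of the drug was leaving. Cortisol should cross a few millimetres of this watery gel in roughly hours to a day, so loosening weeks later would hardly affect the early exponent. RPMI also supplies abundant sodium, plus calcium and magnesium, which stabilise low-acyl gellan, and 37 °C is well below its melting range in that medium. Erosion-controlled release is therefore unlikely in undisturbed portions.

The other candidate is a distorted plateau. Drug degradation, adsorption to plastic and evaporation would show in your cortisol-only controls, and addition at 40 °C is gentle. Provided you account for drug removed in sampling, the remaining error should be modest, although a 10% shortfall is within plausible loading and immunoassay error and doesn't establish a bound fraction.

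You may reasonably infer that cortisol leaves mainly by Fickian diffusion and that most of the load is mobile and releasable. An exponent of about 0.45, fitted over roughly the first 60% of release, sits within the diffusion values of 0.43 for spheres to 0.5 for slabs, with no sign of a major swelling or erosion contribution. Take the release duration from when the curve flattens, and expect it to depend on the dimensions of the portion.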